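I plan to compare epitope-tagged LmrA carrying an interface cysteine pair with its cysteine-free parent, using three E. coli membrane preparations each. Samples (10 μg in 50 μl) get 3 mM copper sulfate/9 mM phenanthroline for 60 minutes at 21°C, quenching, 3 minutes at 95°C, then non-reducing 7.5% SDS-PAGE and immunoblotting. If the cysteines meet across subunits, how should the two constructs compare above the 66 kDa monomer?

Copper phenanthroline catalyses disulfide formation between cysteines that come within a few ångströms of each other. SDS separates non-covalently associated subunits, whereas a disulfide survives both SDS and brief heating as long as no reductant is present. Only covalently joined LmrA should therefore run efficiently as a dimer.

Heating to 95°C can aggregate multi-pass membrane proteins, leaving a smear or material at the top of the gel. Both constructs get the same treatment, however, so this would cost signal or add shared background without creating a cysteine-specific band. If you lose much protein that way, solubilise at 37°C instead.

If the cysteines meet across subunits, the mutant should show a distinct band at roughly 130 kDa in all three preparations, with correspondingly less monomer. Its apparent size may shift somewhat with the position of the link. The cysteine-free parent should stay at 66 kDa, with little or nothing at the dimer position. Compare dimer as a fraction of total lane signal, and expect DTT to return the mutant's band to monomer.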